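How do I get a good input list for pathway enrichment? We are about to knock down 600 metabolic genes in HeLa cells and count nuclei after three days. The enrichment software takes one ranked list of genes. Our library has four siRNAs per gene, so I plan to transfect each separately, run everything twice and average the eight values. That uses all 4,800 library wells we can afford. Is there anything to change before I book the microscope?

Change the layout, because enrichment inherits your ranking's errors. The largest comes from sequence-specific off-target effects, which repeats cannot remove. Combine each gene's four siRNAs equally in one well, at 20 nM total. This can rank genes as reproducibly as averaging separate wells, with a quarter as many. Run duplicates, normalize within plates and rank the averages. Spend the 3,600 freed wells on new sequences, top candidates first. Labs disagree about pooling, so try a subset both ways, keeping pools unless singles agree clearly better with another vendor's siRNAs.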